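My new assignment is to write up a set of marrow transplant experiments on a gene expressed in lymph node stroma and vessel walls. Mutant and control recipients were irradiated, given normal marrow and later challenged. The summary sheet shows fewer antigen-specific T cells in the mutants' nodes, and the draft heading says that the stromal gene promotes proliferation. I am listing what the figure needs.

Before keeping that heading, I need evidence that both kinds of node gathered cells from the blood. A count combines entry, division, death and exit. With iNOS, irradiated deficient recipients can lose lymphocyte trapping that intact knockouts retain, turning an apparent increase into a decrease. That rests on little evidence and may not extend to my gene, but it is checkable.

The first panel should therefore show fold swelling: geometric mean cellularity after challenge over that without challenge, separately for each recipient type and for unirradiated mutants and controls. I want the same early time point and anatomical nodes throughout, plus a bystander-only version. The group-by-challenge interaction on log counts, with its interval, will show how much the groups differ. Any missing baselines must be run, since intact mutants cannot stand in for transplanted ones.

Only comparable swelling lets me discuss expansion. If mutant recipients stay around onefold while the rest enlarge, the heading becomes “Stromal contribution unresolved.” Even equal specific counts would then have been ambiguous, because opposing effects could cancel.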